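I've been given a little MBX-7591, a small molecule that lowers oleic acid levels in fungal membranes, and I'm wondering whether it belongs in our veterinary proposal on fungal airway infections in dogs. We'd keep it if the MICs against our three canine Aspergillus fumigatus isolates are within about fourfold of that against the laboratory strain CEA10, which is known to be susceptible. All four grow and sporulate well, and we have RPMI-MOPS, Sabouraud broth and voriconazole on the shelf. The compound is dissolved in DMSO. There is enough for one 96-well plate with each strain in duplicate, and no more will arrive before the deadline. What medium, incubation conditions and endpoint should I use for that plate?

Four strains in duplicate fill eight rows, leaving room for ten twofold dilutions, a solvent growth control and a sterile blank. Voriconazole would use up wells without helping this comparison, since CEA10 already provides the susceptible reference.

A clear well means that the fungus could not grow with whatever lipids it could make or scavenge. Because this compound lowers oleic acid, an outside supply could conceal its activity. Sabouraud contains peptone of undefined composition and is acidic, whereas RPMI-MOPS without serum is defined and free of fatty acids. All four strains should grow adequately in it.

The less obvious source is the inoculum. Conidia are often harvested in Tween 80, which is an oleate ester that Aspergillus can hydrolyse. Dilution might make the carryover harmless, but uneven carryover could shift MICs between strains, and avoiding it costs nothing.

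DMSO could inhibit growth itself, although that is unlikely at a constant 1% or less, and the growth controls cover it. Precipitate could resemble growth to a plate reader, and hyphal clumps make absorbance erratic, so reading by eye is preferable. A metabolic dye would add sensitivity to altered respiration. Low oxygen might increase potency because fatty acid desaturation requires oxygen, but ordinary air suits a comparison of airway isolates with a reference. Partial inhibition remains a real risk, as it could leave every strain without a completely clear well.

I would use serum-free RPMI-MOPS at pH 7.0 with about 2 × 10⁴ conidia per ml, centring the dilutions on the known active concentration for CEA10. The plate should sit unshaken in humidified air at 35°C for 48 hours, with the MIC read as the lowest concentration preventing visible growth. My two precautions are to harvest and filter the conidia in saline without Tween 80, and to record the concentration that roughly halves growth, for use across all strains only if CEA10 never clears. I am fairly confident that this will support the fourfold decision, provided CEA10 falls within the dilution range.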